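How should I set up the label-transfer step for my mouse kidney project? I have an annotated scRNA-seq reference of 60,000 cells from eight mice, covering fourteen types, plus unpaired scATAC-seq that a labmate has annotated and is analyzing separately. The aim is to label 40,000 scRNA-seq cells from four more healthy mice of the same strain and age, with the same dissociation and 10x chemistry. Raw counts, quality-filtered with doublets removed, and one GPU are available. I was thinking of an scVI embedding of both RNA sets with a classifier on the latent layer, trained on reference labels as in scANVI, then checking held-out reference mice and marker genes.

The reference and query are both RNA counts from the same chemistry, which is the kind of data scVI models. The unpaired ATAC set never enters the embedding, so there is no need to bridge accessibility and expression.

If all 40,000 cells received tidy, confident labels, could those labels still be wrong? A classifier with fourteen choices will force an unfamiliar population into one of them. Yet healthy mice of the same strain and age, dissociated the same way, are unlikely to contain a substantial population missing from 60,000 reference cells. Doublets could pass as convincing members of one type, but they have been removed. Overcorrection could also produce attractive mixing, though it is mainly a danger when batches differ in biology or composition, and these should be similar.

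Might good accuracy just reflect memorizing individual animals? Holding out whole mice tests that directly. It cannot reveal errors in the original annotation, but the marker check addresses those. Ambient proximal tubule RNA is a familiar risk in kidney, and a cell mislabeled because of it should still show its own lineage's markers in that same check.

What if the transfer looked poor, with query cells sitting apart or labels uncertain? Feeding normalized values to a count model could do that, but raw counts are available. Protocol differences are excluded by the design, leaving ordinary run variation, which the batch covariate is there to absorb. Some uncertainty between adjacent tubule segments would reflect real continuity, and weak performance on a rare type would be visible in the held-out mice. One GPU handles 100,000 cells comfortably.

Use the approach you proposed. Select a few thousand variable genes shared by the two RNA sets, train scVI on their raw counts with each mouse's library as the batch, and initialize scANVI from that model with the query cells marked as unlabeled. Run your planned validation with the held-out animals' labels hidden, then fit with all reference labels, predict the four new mice and review their markers.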